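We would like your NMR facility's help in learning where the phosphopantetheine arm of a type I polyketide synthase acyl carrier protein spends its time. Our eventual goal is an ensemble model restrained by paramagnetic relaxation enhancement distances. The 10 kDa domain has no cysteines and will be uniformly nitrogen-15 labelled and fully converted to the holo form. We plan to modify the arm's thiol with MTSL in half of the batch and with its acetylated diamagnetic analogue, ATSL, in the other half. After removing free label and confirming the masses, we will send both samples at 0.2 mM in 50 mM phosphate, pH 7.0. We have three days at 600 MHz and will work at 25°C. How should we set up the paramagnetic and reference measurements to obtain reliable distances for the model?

What size of effect am I trying to measure? Assuming a 6 ns correlation time, the amide proton enhancement is about 1.23 × 10^16 × 4 × 6 × 10^-9 / r^6, or 3 × 10^8 / r^6 per second, with r in ångströms. That gives 300 per second at 10 Å and about 5 at 20 Å. A 2% visit to 10 Å contributes 0.02 × 300 = 6, so brief contacts can mimic permanent distant positions, and reference errors of a few per second matter.

Could neighbouring molecules contribute that much? Random encounters at 0.2 mM should not, although self-association could. Stray labelling is also unlikely, given no cysteines, removal of free label and confirmed masses.

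Is ATSL necessarily a matched reference? On an exposed surface I would expect so. Here, however, the label sits where the substrate normally does, and replacing the nitroxide oxygen with an acetyl group might change how the arm docks. Type I carrier domains generally sequester cargo weakly, but that does not exclude transient binding.

Would a difference be large enough to matter? Assume one label gives a 10% docked state, shifted by 0.2 ppm (2π × 120 Hz, about 750 radians per second), exchanging at 10,000 per second. It adds 0.1 × 0.9 × 750² / 10,000, about 5 per second. Fivefold faster exchange gives only 1, so the estimate cannot settle this, and the reference needs testing.

What would I run, then? I would keep your two samples and record matched HSQC spectra and interleaved amide proton transverse relaxation measurements, allowing about a day each. Fit the rate differences as ensemble averages of r^-6 with the label modelled explicitly, treating vanished peaks as bounds.

On day three I would take two precautions. First, reduce the MTSL sample with pH-matched ascorbate and remeasure it, using this chemically closer reference if it disagrees with ATSL. Second, compare both diamagnetic spectra with a reserved aliquot of unmodified holo protein.

I am fairly confident of usable restraints, but less sure that they will describe the native arm. Shift changes across the helices would suggest that your ensemble represents an arm carrying artificial cargo.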